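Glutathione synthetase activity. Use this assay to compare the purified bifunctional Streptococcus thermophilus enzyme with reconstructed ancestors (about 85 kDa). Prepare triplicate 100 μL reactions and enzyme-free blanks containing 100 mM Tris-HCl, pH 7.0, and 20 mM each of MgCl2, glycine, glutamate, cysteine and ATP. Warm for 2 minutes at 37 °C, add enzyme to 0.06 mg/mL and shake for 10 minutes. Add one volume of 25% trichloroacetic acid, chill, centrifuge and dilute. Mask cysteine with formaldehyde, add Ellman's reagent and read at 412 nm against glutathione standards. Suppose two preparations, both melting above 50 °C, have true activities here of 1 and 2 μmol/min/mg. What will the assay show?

If this comparison came out wrong despite clean blanks and linear standards, the first suspect would be slowing during the incubation, which a single endpoint cannot reveal. Each reaction contains 6 μg of enzyme, so the two preparations would make 0.06 and 0.12 μmol of glutathione, or 0.6 and 1.2 mM. That consumes only 3% and 6% of each amino acid and, at two ATP per product, 6% and 12% of the ATP. Serious slowing would require strong inhibition by 1.2 mM glutathione or 2.4 mM ADP. Streptococcal bifunctional enzymes are relatively insensitive to glutathione, and ATP remains in at least sevenfold excess over ADP, so any curvature should be modest.

Enzyme inactivation would also escape the blanks. However, both preparations melt more than 13 °C above the assay temperature, making substantial loss within ten minutes unlikely.

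A final hidden step is detection of the intermediate. Formaldehyde masks cysteine by forming a ring with its neighbouring amine and thiol, whereas γ-glutamylcysteine would read like glutathione. This would distort the comparison if an ancestor had a markedly weak second step. Glycine is plentiful, and nothing given suggests such an imbalance in these preparations.

The assay should therefore show about 0.6 and 1.2 mM glutathione in the original reactions, or 0.3 and 0.6 mM after acid addition and before further dilution. These convert to approximately 1 and 2 μmol/min/mg, preserving the twofold difference, and the ten-minute endpoint is suitable as written.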